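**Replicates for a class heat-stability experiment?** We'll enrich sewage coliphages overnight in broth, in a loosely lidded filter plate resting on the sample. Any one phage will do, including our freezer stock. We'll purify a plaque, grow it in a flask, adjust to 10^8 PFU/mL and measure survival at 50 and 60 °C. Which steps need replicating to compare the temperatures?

**Best answer.** Your first step has vented wells sitting over a pool, and those can lose liquid despite the contact, probably by drying or draining. Broth titres come out lower than under adhesive PCR film, which matters when you're comparing yields or interpreting negatives.

That may well happen here, but it can't reach your answer. Whichever phage you use is purified, regrown and set to a fixed titre before heating, and even an empty enrichment leaves you the freezer stock.

Enrich once, as planned. Put the replication into heating, with at least three separate tubes per temperature, equal exposure times and unheated controls, and compare the log surviving fractions.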